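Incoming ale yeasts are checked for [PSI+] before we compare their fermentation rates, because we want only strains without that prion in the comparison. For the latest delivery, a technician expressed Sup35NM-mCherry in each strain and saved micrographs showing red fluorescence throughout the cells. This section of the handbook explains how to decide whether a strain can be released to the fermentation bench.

1. Hold these strains as undetermined. Prion carriers usually look diffuse with Sup35NM-mCherry too, probably because the fusion breaks into soluble pieces that stay fluorescent.
2. Repeat the imaging with Sup35NM-GFP or Sup35NM-TagRFP-T, since these make existing aggregates visible.
3. Run known [PSI+] and [psi-][pin-] references with the same construct and induction, so that you can compare the share of cells with foci.
4. Release a diffuse strain only if the positive reference shows clear foci and a semi-denaturing agarose gel agrees. A diffuse positive reference means the test could be missing carriers.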